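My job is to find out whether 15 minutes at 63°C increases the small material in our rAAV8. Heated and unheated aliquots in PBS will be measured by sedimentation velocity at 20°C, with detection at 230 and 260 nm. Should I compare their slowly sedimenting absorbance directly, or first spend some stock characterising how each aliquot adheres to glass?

An untreated baseline can fail if treatment changes a background made by the sample. I know that risk from mass photometry, where rAAV8 gives false low-mass counts, probably by briefly visiting the coverslip. Heat makes the capsids stick, so a damaged aliquot can appear cleaner.

That effect needs a detector that infers size from surface landings. Mine follows absorbance as material moves through solution. No landings are counted, and a capsid that touches a wall and lets go doesn't become a slow boundary. An adhesion measurement would have no such artifact to explain.

I'll make the direct comparison, fitting both sedimentation distributions as usual and integrating the signal that runs more slowly than all capsid species, including empties and the still slower capsids that trail ejected DNA.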